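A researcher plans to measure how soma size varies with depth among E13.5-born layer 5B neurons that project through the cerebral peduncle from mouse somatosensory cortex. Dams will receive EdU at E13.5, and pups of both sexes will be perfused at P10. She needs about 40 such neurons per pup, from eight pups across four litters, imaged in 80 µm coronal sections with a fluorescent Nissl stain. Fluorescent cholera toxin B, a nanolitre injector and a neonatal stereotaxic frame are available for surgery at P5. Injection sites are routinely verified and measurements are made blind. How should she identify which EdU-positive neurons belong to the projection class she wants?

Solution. The class is defined by where its axons go, so the label must report that route without depending on soma size or depth, which are the variables under study. Picking large Nissl profiles in layer 5B would be circular, and CTIP2 staining is graded and extends to other deep neurons. Retrograde cholera toxin B is the natural candidate, provided it labels the right cells at this age.

The first possible failure is timing. If the axons had not arrived by P5, tracing would favour early developers. However, somatosensory axons pass through the peduncle and reach the pons around birth, and five days is ample for transport while short enough for the label to persist. Postnatal pruning removes particular branches, such as spinal collaterals, but leaves the peduncular trunk, so neurons labelled at P5 still belong to the class at P10.

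The second is placement. A spinal injection would select a subset that could differ in both size and depth, while a rostral injection could spill into thalamus and label corticothalamic neurons. The caudal peduncle, where it enters the pons, largely avoids both problems. Uptake by passing fibres is incomplete, but local pontine collaterals also take up tracer, and she needs a sample rather than a census. Her routine site verification will catch misses.

The third is whether enough measurable cells carry both labels. E13.5 falls within layer 5 production, and a peduncular injection labels many neurons, so 40 per pup across several sections is realistic. Alexa-type tracer conjugates generally tolerate the EdU click reaction, and although tracer granules outline cells poorly, the Nissl channel supplies the boundary. Sections of 80 µm will contain plenty of intact somata.

She should therefore inject fluorescent cholera toxin B into the ipsilateral caudal cerebral peduncle at P5, perfuse at P10, and measure Nissl outlines of layer 5B neurons positive for both tracer and EdU. I am confident that this standard approach suffices without an additional marker.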